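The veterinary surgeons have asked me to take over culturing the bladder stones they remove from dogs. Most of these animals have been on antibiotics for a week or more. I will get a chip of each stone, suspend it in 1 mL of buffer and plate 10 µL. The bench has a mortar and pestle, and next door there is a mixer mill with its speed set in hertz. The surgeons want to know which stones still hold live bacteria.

After antibiotics I should expect few survivors, probably lodged inside the mineral. My plate sees 1% of the tube, so one colony stands for 100 CFU/mL. If a quick turn of the pestle leaves most cells in grit that settles, a colonized stone can give me an empty plate.

So I will bead beat in the mill. Each weighed chip goes into a sealed, reinforced tube with sterile metal beads and the buffer. I cannot borrow an rpm setting from another machine, so I will use spare chips to find the shortest single run that makes a slurry, starting at 15 seconds. A burst that brief seems to free more cells than it kills. Then I will plate on blood and MacConkey agar, incubate for 48–72 hours at 37°C in 5% carbon dioxide, and identify even lone colonies, checking them against a blank and the dog's urine culture.

The support for this is limited and comes from human kidney stones. I will check it here by randomizing equal masses to mill and mortar and counting the stones that grow by only one route.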